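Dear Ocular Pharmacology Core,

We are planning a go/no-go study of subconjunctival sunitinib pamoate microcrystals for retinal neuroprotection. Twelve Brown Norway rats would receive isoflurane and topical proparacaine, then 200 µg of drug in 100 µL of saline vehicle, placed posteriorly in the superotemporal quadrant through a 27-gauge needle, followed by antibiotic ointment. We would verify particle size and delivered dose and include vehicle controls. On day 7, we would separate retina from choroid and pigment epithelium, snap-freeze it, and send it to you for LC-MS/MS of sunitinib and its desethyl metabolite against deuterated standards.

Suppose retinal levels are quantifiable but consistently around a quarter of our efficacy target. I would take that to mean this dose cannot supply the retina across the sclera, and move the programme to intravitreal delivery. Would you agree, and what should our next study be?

A low retinal concentration would count against the transscleral route only if the intended depot had stayed against the sclera and the assay had measured the drug fairly.

The assay worries us little. Sunitinib isomerizes in light, but routine handling controls that, and deuterated standards should correct for extraction losses and matrix effects. Contamination from drug-rich pigment epithelium would tend to raise the retinal value, so it would not explain a shortfall. Melanin in Brown Norway eyes will bind sunitinib and may delay its passage, but human eyes are also pigmented, so an albino strain could flatter the route.

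The injection volume is harder to dismiss. A rat globe is roughly 6 mm across, so 100 µL approaches the volume of the whole eye, whereas a localized subconjunctival bleb comfortably holds a few tens of microlitres at most. A tense bleb is likely to leak through a 27-gauge track or spread forwards and into the orbit, carrying crystals away from the posterior sclera. Verifying the delivered dose establishes what left the syringe, but not what remained once the rat began blinking and grooming. Because every animal receives the same excess volume, these losses could produce consistently low values, and they could plausibly account for much of a fourfold gap.

We would therefore not move to intravitreal delivery on that result. Your next study should be the same subconjunctival experiment with two changes, ideally made before you use these twelve rats. First, give the 200 µg in about 10 µL, as a 20 mg/mL suspension that passes your existing particle and dose checks. Second, measure drug remaining at the injection site, in a few animals shortly after recovery and in the rest on day 7. If a well-retained depot still gives a quarter of the target, moving to intravitreal delivery would be reasonable. We are fairly confident that 100 µL risks a false no-go, though much less sure that correcting it will close the gap.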